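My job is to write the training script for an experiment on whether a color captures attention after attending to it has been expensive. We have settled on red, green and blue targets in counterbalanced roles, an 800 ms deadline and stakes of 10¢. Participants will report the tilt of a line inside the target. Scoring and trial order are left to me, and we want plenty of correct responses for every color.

So I need people to keep doing something that goes against their interests. My instinct is to make the alternative worse, but then the action is in their interests after all. Whatever comes out ahead is probably what gets learned, even when both amounts are negative.

If I charged 20¢ for a miss and 10¢ for a hit, I would effectively be paying 10¢ for attention to the loss color. That would probably push capture upward, and we would announce an effect of costly attention without ever having made it costly.

I'll therefore code zero for errors and timeouts on all colors. Correct loss responses get an 80% chance of −10¢ and a 20% chance of +10¢, gain gets those chances swapped, and neutral gets nothing. The instructions will say just that money can be won or lost. Against my instinct, people largely carry on responding under these conditions.

A fixed trial list would still leave the loss color short of correct selections, which could itself weaken capture. I'll keep three counters of correct responses and take each target from the lowest, with ties settled at random. The last screen will ask why they won or lost money. I'll flag any answer that mentions color, so we can check for deliberate withholding by testing whether those participants show more loss capture.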